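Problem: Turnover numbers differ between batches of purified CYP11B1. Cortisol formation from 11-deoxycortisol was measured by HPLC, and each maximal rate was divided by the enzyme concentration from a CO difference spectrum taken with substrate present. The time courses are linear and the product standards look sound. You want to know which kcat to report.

Remeasure the enzyme before choosing. Substrate-saturated CYP11B1 is only partly reduced by dithionite, so CO misses some of it. The usual shortfall is unknown, but missing half would double kcat. Saturate pure, unreduced enzyme with 400 µM 11-deoxycorticosterone, confirm a complete shift to about 392 nm, and quantify it using ε393 = 96 mM⁻¹ cm⁻¹. Alternatively, rerun the CO assay with 5 mM Cymal-5 and no substrate, checking that the 392 nm peak disappears from absolute spectra. Multiply each kcat by the old concentration divided by the new. Keep Cymal-5 out of turnover reactions.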